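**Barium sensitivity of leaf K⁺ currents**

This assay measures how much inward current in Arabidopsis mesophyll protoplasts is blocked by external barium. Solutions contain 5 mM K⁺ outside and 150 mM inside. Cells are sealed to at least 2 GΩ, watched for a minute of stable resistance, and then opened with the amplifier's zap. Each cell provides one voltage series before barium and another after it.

1. Log the seal resistance before zapping. Protoplasts that open without a gigaseal often succumb to rising inward current at negative holds and are better kept at a 0 mV command. Cells in this assay seal first, so conventional holding is appropriate.
2. Hold at −70 mV during equilibration and between sweeps, because little K⁺ current flows near its equilibrium potential.
3. Record the control series once the baseline is steady, so that drift is not mistaken for block.
4. Add barium, repeat the series, and recheck access, since worsening access also reduces current.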